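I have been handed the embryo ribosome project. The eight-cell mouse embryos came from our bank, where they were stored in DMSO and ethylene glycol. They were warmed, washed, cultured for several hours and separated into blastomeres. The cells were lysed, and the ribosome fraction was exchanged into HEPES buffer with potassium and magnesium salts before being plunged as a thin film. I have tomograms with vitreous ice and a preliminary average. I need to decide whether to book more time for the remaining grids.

Particles are aligned using the contrast between them and their solvent, and cryoprotectant reduces that contrast. This causes trouble when a small specimen inherits a large specimen's recipe. If I were freezing whole 6/8-cell blastomeres in the intact-embryo mixture of 7.5% each of DMSO and ethylene glycol, clean ice would not reassure me. I would come down to 2.33% of each, knowing that 1.75% leaves such cells incompletely vitrified.

What actually surrounds my particles, though? It is just buffer and salts. The storage agents were removed by washing, culture and buffer exchange, and a thin film vitrifies without them. I have no dose to lower, so I can treat this as an ordinary averaging job.

1. I will screen the remaining grids for thin, vitreous ice and well-separated ribosomes.
2. I will check motion correction, defocus estimates and tilt alignment in the existing data, then classify the particles to remove false picks.
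3. I will inspect the orientation distribution, since particles in a thin film can favour certain views.
4. I will refine random subsets of increasing size N with independent half-sets, recording each resolution d with the same mask and criterion.
5. I will plot 1/d² against ln N. The slope equals 2/B, and a smaller B means that added particles buy resolution faster.
6. I will extend the line to our target resolution, read off the particle count and divide by my usable particles per tomogram. Dividing by the yield per embryo will also tell me whether we need more material.

A long extrapolation is only a rough guide, so I will refit as data arrive. Provided the grids hold enough particles, I will book the session and use them as they are.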